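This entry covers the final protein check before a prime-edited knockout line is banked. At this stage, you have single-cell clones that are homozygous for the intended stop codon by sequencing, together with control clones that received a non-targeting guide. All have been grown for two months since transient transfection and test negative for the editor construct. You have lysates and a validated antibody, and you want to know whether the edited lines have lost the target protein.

1. Compare edited clones directly with control clones on one western blot. A nickase-only control is needed in freshly transfected cells, where targeting alone can lower protein without changing sequence or mRNA. These clones no longer contain the editor, so that control is unnecessary.
2. Normalize each band to total lane protein, because unequal loading distorts comparisons.
3. Report protein loss as 1 − edited/control, with no correction for targeting. Sequencing has already established the genotype, so a band missing across independent clones supports the knockout.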